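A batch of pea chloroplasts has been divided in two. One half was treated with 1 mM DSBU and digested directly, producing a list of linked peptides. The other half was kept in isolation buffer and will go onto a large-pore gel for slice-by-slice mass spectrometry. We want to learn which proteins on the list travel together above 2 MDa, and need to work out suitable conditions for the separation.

Use digitonin and an ordinary blue native run with Coomassie. An assembly appears in a slice only if it dissolves and stays whole, so its signal scales roughly as abundance × fraction extracted × fraction surviving. Cross-linking before solubilization lowers the extracted fraction in mild detergent while protecting survival, which is when 1% SDS pays off. However, the half destined for this gel never received DSBU. Its extraction is therefore normal, and SDS would drive survival towards zero. The product favours mild detergent, so solubilize, clear, separate and compare profiles as usual.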